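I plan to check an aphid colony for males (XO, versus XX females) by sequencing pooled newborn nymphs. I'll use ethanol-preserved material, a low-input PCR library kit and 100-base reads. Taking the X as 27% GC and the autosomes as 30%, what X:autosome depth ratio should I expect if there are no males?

You'll be comparing sequences of different composition after amplification, and copying can favour some enough to distort their proportions. In reptile blood, PCR can favour one parasite so strongly that a second goes unnoticed.

Your AT-richer X may be the loser, pushing the ratio below 1 and suggesting males that aren't there. Females of the nematode *Strongyloides ratti* can give about 0.68, probably from a GC gap of just two points. Evidence from other labs is mixed, and I wouldn't transfer that number to aphids.

Find your expected value by sequencing replicate libraries of known females, matching preservation, input, polymerase, cycles, platform and filters. Their ratio, b, is your no-male baseline. For a pool with ratio R and equal DNA contributions, estimate males as 2(1 − R/b).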